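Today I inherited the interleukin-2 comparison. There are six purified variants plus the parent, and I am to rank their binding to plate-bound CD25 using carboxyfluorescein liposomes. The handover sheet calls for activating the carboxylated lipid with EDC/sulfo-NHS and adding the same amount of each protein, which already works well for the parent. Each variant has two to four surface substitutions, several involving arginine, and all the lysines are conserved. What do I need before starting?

What catches my eye is that the surfaces differ while the chemistry picks its own attachment points. Conserved lysines won't protect me. Nearby changes probably shift both coupling yield and orientation, so a perfectly good binder could come last. Success with the parent validates only the parent. The evidence comes from a single protein family, so I can't predict which variants, if any, would suffer.

I need one shared anchor. I'll order all seven with an Avi-tag on a terminus clear of the CD25 face. I'll treat 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C, clear out the free biotin, and verify labeling by neutravidin gel shift.

Then I'll split a single purified streptavidin liposome preparation among them. Too much protein can depress the signal, so I'll titrate, beginning near 1–4 nM with 1 µM lipid, and choose a common loading that doesn't pass the peak. Every variant gets blocker-only wells. I'll label the ranking as avidity and check surprises by BLI on uncoupled protein.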